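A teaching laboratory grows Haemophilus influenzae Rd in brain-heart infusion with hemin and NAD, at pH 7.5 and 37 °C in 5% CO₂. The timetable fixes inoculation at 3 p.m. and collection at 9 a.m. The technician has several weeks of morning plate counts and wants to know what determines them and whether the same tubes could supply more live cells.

A stationary-phase count records the cells that grew, minus those that have since died. Write it as N = peak density × surviving fraction.

Growth releases acid, so final pH ≈ starting pH − acid released per liter ÷ average buffer capacity. If acid limits growth or survival, a higher start raises N until alkalinity itself becomes harmful. The best start for an 18-hour harvest can therefore lie far above the growth optimum. This organism grows well from pH 9.0, where you can expect roughly four times the live cells obtained from 7.5.

To maximize N, adjust cooled, autoclaved broth to pH 7.5, 8.5 and 9.0 with NaOH, filter it, and add hemin and NAD just before inoculating equally. Plate at 18 hours on three separate days. Calculate N = colonies × dilution factor ÷ ml plated, and keep the highest. Turbidity cannot substitute, because it includes dead cells.

Acid neutralization is only the probable explanation, and 9.0 is no proven optimum. The argument fails with added ornithine, which some strains use to raise the pH lethally.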